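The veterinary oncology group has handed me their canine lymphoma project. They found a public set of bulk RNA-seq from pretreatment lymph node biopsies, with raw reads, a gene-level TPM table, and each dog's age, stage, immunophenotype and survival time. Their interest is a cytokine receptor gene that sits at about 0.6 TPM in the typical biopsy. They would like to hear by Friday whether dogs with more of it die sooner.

At 0.6 TPM, few reads lie behind each value, so annotation and read assignment could reorder these dogs as much as biology does. One hazard ratio from the deposited table would hide that. A different pseudocount won't help, since the ranks stay put.

I need a second quantification. I'll declare the deposited table primary now, before opening the outcomes, and run the raw reads through a different pipeline. Keeping only dogs present in both, I'll calculate Spearman and Pearson correlations and the fraction on the same side of the median, where chance gives half.

Next I'll log each table once, convert it to z = (x − mean)/SD within those dogs, and fit the same Cox model twice: z plus age, stage and immunophenotype. The group gets both hazard ratios per SD, their intervals, the agreement figures and the pipeline versions. If the conclusions differ, the primary estimate stands, labeled processing-sensitive.

In human tumors, pipelines can correlate at only about 0.4 for a gene this faint. That evidence is narrow and may not carry over to dogs, so my own comparison will have to tell me.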